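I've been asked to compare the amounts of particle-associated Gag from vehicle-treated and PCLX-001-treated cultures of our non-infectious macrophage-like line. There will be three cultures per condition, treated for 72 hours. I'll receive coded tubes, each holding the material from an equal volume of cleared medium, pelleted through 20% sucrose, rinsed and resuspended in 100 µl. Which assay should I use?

A p24 ELISA is the obvious choice, though I hesitate to let an antibody's whole signal stand for one physical form of a protein. If another form is present, it gets counted too. In medium from these cells, blocking myristoylation can push p24 up as particles disappear, apparently because Gag comes out unassembled.

For that to fool me, the soluble protein would have to reach my plate. But my tubes hold rinsed pellets. Free Gag stays above the sucrose and is discarded with the medium, so the necessary separation is already part of the preparation.

I'll use the ordinary ELISA, then. I'll lyse equal portions with the kit's detergent, run duplicate dilutions against its standards, and report pelleted p24 for treated cultures as a fraction of vehicle.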